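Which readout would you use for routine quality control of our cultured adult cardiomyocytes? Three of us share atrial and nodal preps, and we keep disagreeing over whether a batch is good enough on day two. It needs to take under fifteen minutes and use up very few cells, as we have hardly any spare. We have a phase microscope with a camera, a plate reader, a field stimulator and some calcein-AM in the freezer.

I would use the percentage of cells that both look intact and contract properly, scored from short phase contrast videos. It tests function, needs only one small coverslip and gives you a shared record.

Transfer the coverslip to Tyrode's solution at 35 to 37 °C. If you culture with BDM, allow a fixed ten-minute washout. Record ten seconds in each of several predetermined fields, covering 30 to 50 cells and counting rounded ones as failures. Atrial cells pass if they are elongated, free of blebs and follow 1 Hz stimulation at about 1.5 times threshold. Nodal cells pass if they have smooth outlines and beat regularly without stimulation. Don't require a rod shape, as healthy nodal cells are often curved or spindly.

Start with a provisional cutoff of 50%, then adjust it for each cell type against batches that gave usable data. Photograph the same fields after plating too, because dead cells detach and make the survivors look deceptively good.

If you use mouse sinoatrial cells and they keep rounding up in BDM, 20 µM (S)-nitro-blebbistatin may hold their shape better. This varies between labs, so check on a split prep.

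Blebbistatin and its derivatives can wash out too slowly for the contraction test, so if you use them, score morphology and retention instead. I would skip the plate reader, which needs too many cells, and calcein, which also labels living cells that no longer function properly.

To settle the disagreements, have all three of you score the same ten clips independently, then keep agreed pass and fail examples beside the microscope.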